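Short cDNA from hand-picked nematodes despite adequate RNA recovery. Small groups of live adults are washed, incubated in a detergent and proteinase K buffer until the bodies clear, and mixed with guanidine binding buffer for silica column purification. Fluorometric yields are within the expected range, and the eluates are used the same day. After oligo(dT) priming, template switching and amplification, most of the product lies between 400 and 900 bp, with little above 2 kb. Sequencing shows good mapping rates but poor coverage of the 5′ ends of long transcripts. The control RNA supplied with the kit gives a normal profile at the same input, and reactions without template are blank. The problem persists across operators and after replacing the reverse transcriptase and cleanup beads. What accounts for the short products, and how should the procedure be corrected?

The RNA is most likely degrading during the detergent and proteinase K incubation, before it meets the guanidine. The probable reason is that the worms' own RNases are released during slow lysis, and proteinase K does not destroy them instantly. Fragmented RNA still binds silica and registers by fluorometry, so the yield looks normal, but oligo(dT) priming copies only the piece attached to the poly(A) tail. That explains the short cDNA, good mapping and missing 5′ ends. The control RNA behaves normally because it bypasses extraction.

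Correct this by dropping the incubation and breaking the animals open directly in denaturant. Pick washed worms in under 5 µL into 100 to 350 µL of guanidine thiocyanate lysis buffer with 1% 2-mercaptoethanol or 40 mM DTT. Immediately beat with 0.5 mm zirconia beads for two 30-second bursts, cooling between, or freeze and grind with a pestle. Confirm that the bodies are broken, since intact cuticle slows penetration, then purify as usual. Do not keep the digestion as a softening step, because the damage is done before milling begins. In C. elegans, milling alone recovers about as much RNA and leaves it essentially intact, though other species need a pilot.

The next possibility is chemical fragmentation, if your digestion or a later DNase inactivation heats RNA with magnesium or calcium present. PCR-style worm lysis buffers usually contain magnesium, so keep it out of any heated step and avoid 95 °C. Less likely is guanidine or ethanol carryover inhibiting reverse transcription, which an extra wash and a two-minute dry spin should cure.

To distinguish these, split one batch of worms between the old and new methods, using triplicate pools of about 30 for a dependable trace. Run the eluates on a Pico RNA chip, aiming for sharp ribosomal peaks and an integrity score of at least 8. Alongside, incubate control RNA in digestion buffer without worms and purify it, and make cDNA from control RNA mixed with a worm-free extraction eluate. Degradation only in the old worm prep implicates endogenous RNases, damage without worms implicates the buffer or heat, and poor cDNA from the mixture indicates carryover. Success should move the cDNA peak to roughly 1.5 to 2 kb.

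If degradation persists, homogenise in TRIzol and purify on a microcolumn. Existing fragmented RNA remains usable for 3′ counting or random-primed, rRNA-depleted libraries.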